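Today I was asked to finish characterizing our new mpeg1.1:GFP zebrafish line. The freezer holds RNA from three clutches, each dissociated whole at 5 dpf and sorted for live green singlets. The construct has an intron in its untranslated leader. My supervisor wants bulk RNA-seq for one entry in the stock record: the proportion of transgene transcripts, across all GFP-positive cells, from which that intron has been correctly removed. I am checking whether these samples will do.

A hurried write-up would be wrong if it called these libraries pure macrophage profiles. Green cells from such larvae include metaphocytes, neutrophils, and NK-like and dendritic-like cells, all expressing *mpeg1.1* in their own right. Whenever a conclusion assigns pooled expression to macrophages, it needs support beyond the GFP gate.

But the entry I have been asked for concerns transgene RNA across all GFP-positive cells. That is exactly the population in the tubes. A green metaphocyte belongs in this measurement as much as a green macrophage does, so neither is a contaminant. Requiring an *mfap4* label would actually discard part of what I am supposed to measure.

The frozen samples will do. I will check RNA integrity, treat with DNase so that genomic copies do not resemble unspliced transcripts, and prepare standard libraries. After adding the construct to the reference, I will compare reads supporting the intended junction with those supporting retention or other junctions. The record will give the proportion for each clutch, measured in total GFP-positive cells.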